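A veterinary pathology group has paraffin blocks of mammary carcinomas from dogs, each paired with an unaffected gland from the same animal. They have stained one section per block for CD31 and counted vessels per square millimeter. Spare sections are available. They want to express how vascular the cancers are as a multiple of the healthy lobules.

A vessel enters the count only if its marker is detected. If true density is D and a fraction m goes unstained, observed density is D(1 − m). Dividing tumor by normal gives:

Observed ratio = true ratio × (1 − m in tumor) / (1 − m in normal).

The error cancels only when both tissues lose equal fractions. In human breast, most normal lobular capillaries can carry CD36 without detectable CD31 or von Willebrand factor, while carcinoma vessels carry CD31 and largely lack CD36. The denominator therefore shrinks selectively. Human findings differ between laboratories, and the pattern must be tested afresh in dogs.

Stain spare sections for both CD31 and CD36 in separate channels, using antibodies validated for canine tissue and controls without primary antibody. Exclude adipocytes by shape and check whether macrophages stain. Confirm that CD36-only structures have single-file red cells, laminin sheaths, and connections to CD31-positive vessels.

Then estimate D as (CD36-only + CD31-only + double-positive vessels) / area, separately for lobular and tumor stroma. The CD36-only share estimates m, revealing how much the original ratio was distorted.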